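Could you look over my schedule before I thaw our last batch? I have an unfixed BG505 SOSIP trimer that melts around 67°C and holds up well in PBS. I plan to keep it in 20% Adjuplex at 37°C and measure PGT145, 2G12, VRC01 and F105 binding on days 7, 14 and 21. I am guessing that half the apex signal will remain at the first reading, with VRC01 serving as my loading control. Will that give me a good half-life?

Your first reading will probably be background. This carbomer-lecithin adjuvant can remove all detectable binding by day three, even with your melting temperature. Half after a week is what I would expect in saponin complexes.

Pilot at 0, 2, 6, 12, 24, 48 and 72 hours, with adjuvant blanks and minimal dilution of late samples. Drop VRC01 as a loading control, because the CD4-binding site disappears along with the apex. For each antibody, calculate 100 × response / untreated starting response within the linear range, except F105, which you should report directly. Run native gels too, since F105 can stay negative while trimer disappears.

If decay is too fast, switch adjuvant or treat 0.5 mg/mL protein with 5 mM glutaraldehyde for five minutes at room temperature. Quench with 50 mM glycine, pH 7.5, remove open forms by antibody affinity, and repurify by size exclusion. Titrate the fixative, which can reduce apex binding. Then follow fixed and unfixed protein together for a week. Retained binding by fixed protein argues against assay interference. The evidence covers few trimers, so let your pilot decide.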